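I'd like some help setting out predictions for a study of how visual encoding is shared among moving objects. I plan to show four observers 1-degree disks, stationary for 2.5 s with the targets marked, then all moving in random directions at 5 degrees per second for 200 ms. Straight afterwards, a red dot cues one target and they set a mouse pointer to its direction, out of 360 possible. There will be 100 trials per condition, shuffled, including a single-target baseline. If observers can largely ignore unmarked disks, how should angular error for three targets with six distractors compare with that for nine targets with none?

Both of your displays contain nine moving disks, so crowding and total motion are matched, and the main difference is how many directions need encoding. The 2.5 s preview gives ample time to select three targets. Each disk then travels only 1 degree, so losing track of targets or swapping them with distractors should be uncommon.

One possible concern is that observers could name directions and rehearse the words, which would help more with three targets than nine. To produce your effect, though, they would need to label several directions quickly and precisely. The preview reveals no direction, 200 ms is too short to name even a few, and the cue follows immediately. Any label applied afterwards must come from what was already encoded visually, so I would expect little contribution and see no need for articulatory suppression.

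You should predict clearly smaller angular error for three targets with six distractors than for nine targets alone. If filtering is good, the three-target error should be close to that for three disks alone, and somewhat above your single-target baseline. Nine targets should give a broader distribution with more near-guesses, although mean absolute error should stay below the 90 degrees expected by chance. Similar errors in the two conditions would instead suggest poor filtering or a limit set by the total number of disks.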